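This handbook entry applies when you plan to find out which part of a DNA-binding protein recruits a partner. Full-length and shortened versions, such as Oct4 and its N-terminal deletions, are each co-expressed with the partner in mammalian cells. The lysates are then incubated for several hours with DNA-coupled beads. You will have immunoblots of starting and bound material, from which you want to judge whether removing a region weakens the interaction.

1. Give all constructs the same tag and include a partner-only control. The tag lets you compare bait recovery, and the control measures background binding.

2. Choose DNA that supports the interaction. For Oct4 and Jade1, use the MORE element, since Jade1 is recovered with Oct4 there but not on the simple octamer in Oct1-deficient mouse embryonic stem cell extracts.

3. Before adding beads, put 20 µg/mL MG-132 and the usual protease inhibitor cocktail in every lysate, including controls. This step matters most. Oct4 lacking its first 130 residues appears to be degraded during bead incubation in Expi293F lysate, and MG-132 appears to stop this. With only cold and cocktail, a lost construct could be scored as a poor binder. Other constructs and lysates may or may not behave this way, but the precaution is cheap.

4. Dilute a 10 mg/mL DMSO stock 1:500 to reach that dose, and supplement dilution and binding buffers equally so it stays constant. Do not substitute a more selective proteasome inhibitor, because MG-132 also inhibits calpains and cathepsins and the responsible enzyme is unknown.

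5. Save inputs, then bind. For Oct4 in Expi293F lysate, four hours at 4 °C in 100 mM KCl works, followed by three washes at the same salt concentration.

6. If you need to measure survival, split each lysate between MG-132 and DMSO. Blot whole reactions, beads included, for tag and partner at the start and end, since an input cannot reveal later loss. If the proteins survive in DMSO, the cocktail is enough. If loss persists with MG-132, first try a shorter incubation or other inhibitors.

7. Divide bound partner by input partner, then subtract the control's ratio. Inputs can differ even in protected lysates, as full-length Oct4 lowers co-expressed Jade1L while the truncation does not.

8. Compare the corrected ratios at similar bait recovery and below saturation, and score a lower value as weaker recruitment.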